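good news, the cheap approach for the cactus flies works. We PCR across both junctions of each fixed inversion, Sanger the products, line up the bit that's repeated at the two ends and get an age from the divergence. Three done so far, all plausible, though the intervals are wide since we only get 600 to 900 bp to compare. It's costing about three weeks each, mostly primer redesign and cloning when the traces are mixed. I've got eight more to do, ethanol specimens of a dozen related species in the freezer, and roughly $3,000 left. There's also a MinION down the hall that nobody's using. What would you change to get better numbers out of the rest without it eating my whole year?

I'd switch to whole-genome sequencing on the MinION. One assembly gives you every junction in that species, with both copies separated and no primers or cloning.

- Check for public assemblies first, since many cactophilic Drosophila have them, then pick the fewest species covering your eight inversions.
- Try one extraction before ordering, as ethanol specimens can yield short DNA. Extract gently and aim for fragments over 10 kb.
- Budget for two flow cells and library reagents, which should just fit, though get a quote. At 30x you need about 5 to 6 Gb per species, so expect two or three species per cell.
- Use super-accuracy basecalling, assemble with Flye and check accuracy against your Sanger sequences.

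Compare the full duplications, since precision depends on the number of differences: 10 gives roughly 30% standard error, and 40 gives about 16%. If the repeats really end at 900 bp, more sequencing won't tighten that estimate.

The freezer species help there. Scoring them by junction PCR, with a reaction for each arrangement, places each inversion on a branch and brackets its age independently. Include your first three, because an inversion that breaks between older tandem duplicates also leaves a copy at each end, and their divergence overestimates its age. Shared spacer and gene fragments suggest the repeat formed with the inversion. If you find two complete genes, look for adjacent copies in the closest uninverted relative, and report the bracket with your date as a rough maximum.

If the DNA is too degraded for assembly, keep your PCRs and pool barcoded amplicons in one run, which still eliminates cloning.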